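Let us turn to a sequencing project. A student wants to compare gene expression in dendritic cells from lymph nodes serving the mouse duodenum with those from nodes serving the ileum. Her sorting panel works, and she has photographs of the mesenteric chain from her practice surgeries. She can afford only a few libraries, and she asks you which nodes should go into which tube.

The usual first move is to inject 2% Evans blue and collect whatever turns blue. But that dye, like 2% Chicago blue, spreads along gut, vessels and nodes. She could end up mixing territories and blurring the very difference she is paying to measure. India ink or graphite would leave a tidy spot and no marked node.

What she needs is Chinese calligraphy ink, which remains local yet reaches the node in seconds. Why two carbon inks behave so differently is untested, and the observations cover just one brand of each. She should therefore try hers, undiluted, in the ileum, accepting it if a compact deposit darkens a vessel and node within a minute.

Then, in an anesthetized mouse, she exposes the nodes and starts filming. She slides a 29G needle in horizontally, bevel up, raises a subserosal pocket with 10 µl, and photographs a minute later. Counting the four small-intestinal nodes from the proximal end, expect the first for duodenum and the fourth for ileum. Once confirmed, those are the nodes she sorts separately from fresh mice.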